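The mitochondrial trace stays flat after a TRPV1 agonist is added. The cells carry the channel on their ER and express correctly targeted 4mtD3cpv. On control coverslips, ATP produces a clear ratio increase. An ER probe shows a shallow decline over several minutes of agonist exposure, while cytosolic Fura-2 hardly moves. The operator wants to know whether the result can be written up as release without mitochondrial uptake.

The shallow, minutes-long ER decline is the clue. Release at that pace is largely offset by reuptake, leaving a matrix increase that can fall below the detection limit of 4mtD3cpv. ATP releases Ca²⁺ in a burst, so passing that control does not validate this negative. A quiet Fura-2 trace is also compatible with a leak.

1. Replace the probe with mito-R-GECO1. This matters most, because its Kd of about 0.14 µM lies near resting matrix Ca²⁺, compared with about 0.6 µM for 4mtD3cpv.
2. Optimize the dose using the ER probe. Resiniferatoxin may be needed at around 10 µM.
3. Acquire red fluorescence at 5-second intervals, from baseline through several minutes of treatment. Do not preincubate to build up signal, since half an hour of exposure can lower matrix Ca²⁺.
4. Close with 1 µM ionomycin to show that the sensor works, and compare each cell's fractional change from baseline with vehicle.

If a rise appears, rule out alkalinization and test whether TRPV1 knockdown removes it. This remedy has had little testing across cell types, so confirm it on sister coverslips carrying each probe.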